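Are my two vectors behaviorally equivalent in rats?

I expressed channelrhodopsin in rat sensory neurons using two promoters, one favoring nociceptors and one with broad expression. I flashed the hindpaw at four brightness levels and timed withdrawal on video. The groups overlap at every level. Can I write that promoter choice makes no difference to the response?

Sudden light drives afferents in synchrony, so groups that match under flashes may still diverge under gradual stimulation. Before claiming equivalence, counterbalance your flashes with at least seven 15 s linear ramps per rat. Use one slope throughout, piloted so that the quicker group withdraws around 1–2 s. Compare each rat's median latency and SD/mean between groups, because the difference may lie in consistency. Keep nonresponses as censored observations. Support for this is limited and comes from mice, so let your pilot check whether it carries over.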